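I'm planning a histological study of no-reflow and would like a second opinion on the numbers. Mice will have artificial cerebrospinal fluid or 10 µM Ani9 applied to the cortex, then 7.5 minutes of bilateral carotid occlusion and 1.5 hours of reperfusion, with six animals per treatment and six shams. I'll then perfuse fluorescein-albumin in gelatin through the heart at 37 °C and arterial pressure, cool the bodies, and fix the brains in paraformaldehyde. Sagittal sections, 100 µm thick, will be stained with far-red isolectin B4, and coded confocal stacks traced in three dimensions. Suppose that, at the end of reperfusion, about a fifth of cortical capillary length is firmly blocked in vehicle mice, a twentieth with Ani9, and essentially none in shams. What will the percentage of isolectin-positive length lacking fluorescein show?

Fluorescein marks lumen that the gelatin could reach during terminal perfusion, and cooling and fixation hold it there. Isolectin is applied after sectioning, so it labels vessel walls whether or not they were open. Blocked capillaries therefore stay in the denominator while lacking the luminal signal.

Open capillaries could also appear empty if the gelatin set early or the pressure was inadequate. However, warm gelatin at arterial pressure should fill patent vessels well, and the shams measure any failure directly. To mimic the treatment effect, filling failure would have to affect about 15% more of the capillary length in vehicle mice than in Ani9 mice despite identical handling, which is unlikely. Without real blockage, all three groups would show a similar low background. Conversely, perfusion might dislodge loose plugs, but firm blocks should withstand physiological pressure.

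Isolectin also binds microglia, which could be counted as unfilled vessel. Their fine, branching processes are distinguishable from continuous capillary tubes in three-dimensional tracing, so this error should be small.

The measurement should therefore show roughly 20% unfilled length with vehicle, roughly 5% with Ani9, and close to zero in shams, provided the sampled cortex corresponds to the treated region. Small filling or tracing errors may shift these values slightly, but the result will fairly show that Ani9 reduces capillary no-reflow by about three quarters at 1.5 hours.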